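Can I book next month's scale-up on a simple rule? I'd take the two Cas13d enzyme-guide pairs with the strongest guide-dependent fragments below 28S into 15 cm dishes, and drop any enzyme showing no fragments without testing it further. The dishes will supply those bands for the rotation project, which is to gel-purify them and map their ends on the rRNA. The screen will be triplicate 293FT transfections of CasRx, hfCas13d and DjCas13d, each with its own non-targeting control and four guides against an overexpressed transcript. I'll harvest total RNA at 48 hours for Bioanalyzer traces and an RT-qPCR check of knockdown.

The dishes have one job, which is to supply enough of the fragments below 28S for gel purification and end mapping. The screen measures those same fragments directly, so the selection criterion and the required material coincide. What matters is whether the rule could pick the wrong bands or discard something the project needs.

Ordinary degradation during extraction, or stress from transfection and enzyme expression, can produce extra peaks on a Bioanalyzer trace. However, each enzyme has its own non-targeting control, which shares those influences, and triplicates will expose an occasional damaged preparation. A reproducible band that appears only with a targeting guide is therefore a reasonable object to map. It could come from direct collateral cleavage or from a cellular nuclease activated downstream, but that distinction affects the later interpretation of the ends and does not change which samples supply them.

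An enzyme might also show no fragments because its guides are poor or its target is too scarce to activate it strongly. Four guides and an overexpressed transcript make both explanations less likely, and the RT-qPCR will distinguish failed knockdown from knockdown without visible rRNA damage. A blank trace could still conceal weak cleavage, or cleavage at a time other than 48 hours. That would matter for a claim that the enzyme lacks collateral activity, but no such claim is being made. An enzyme that gives no visible band under the production conditions is a poor source of that band whatever the cause, so further testing would not improve the choice.

Both winning pairs could use the same enzyme, which is acceptable because the project does not require a comparison between enzymes. Yield is also unlikely to be limiting. A 15 cm dish of 293FT cells typically provides hundreds of micrograms of total RNA, so a fragment clearly visible in a submicrogram Bioanalyzer sample should survive the losses of gel purification in useful quantity.

The scale-up can be booked on the proposed rule, taking the two strongest pairs and dropping any enzyme without fragments.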